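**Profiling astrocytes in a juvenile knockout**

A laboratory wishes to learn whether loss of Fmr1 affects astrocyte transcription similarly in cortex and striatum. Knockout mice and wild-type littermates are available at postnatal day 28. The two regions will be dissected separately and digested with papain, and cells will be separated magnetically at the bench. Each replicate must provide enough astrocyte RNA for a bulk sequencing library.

The conventional route is debris removal followed directly by ACSA-2 selection, but its product may be only about 60% astrocytes. Most of the remainder consists of O4-positive oligodendroglia, some of which probably express the target protein, ATP1B2. Repeating the selection is unlikely to shed bead-coated cells. Extracting them beforehand with anti-O4 beads raises purity to approximately 85% and leaves roughly one O4-positive cell in twenty.

The following quantities are typical for up to ten million cells and should be checked against the kit instructions. Use cold PBS containing 0.5% BSA, incubate at 2–8°C, and centrifuge for 10 minutes at 300 × g.

1. Combine tissue from about five mice per regional replicate. Striatum may nevertheless require an ultra-low-input library.
2. Dissociate, remove debris and erythrocytes, and apply Fc block for 10 minutes.
3. Add the specified amount of anti-O4 beads and leave for 15 minutes. Wash, centrifuge and suspend in 500 µL.
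4. Pass the sample through a pre-rinsed MS column in the magnet, followed by three 500 µL washes. **Retain all the liquid that emerges, because it holds the astrocytes.** ACSA-2 beads added before this point would trap them in the column.
5. Centrifuge this fraction and incubate it for 15 minutes in 100 µL containing 10 µL of ACSA-2 beads. Wash, centrifuge and suspend in 500 µL.
6. Apply to a new column, wash three times, and recover the cells in 1 mL away from the magnet. Repeat with one more column.
7. Save a portion for cytometry, then pellet and lyse what is left.

The evidence behind these purities is limited, and they may not hold at other ages or in other regions. Begin by processing half of a suspension with depletion and half without, comparing yield, viability and ACSA-2 and O4 staining. Residual O4-positive cells well beyond 5–10% call for bead titration or a second depletion, whereas depletion can be omitted if they are rare without it.

Assess every region and genotype, since differences in contamination can pass for differences in expression. Some oligodendroglia will persist, and O4 beads leave microglia untouched, so transcripts typical of either require in situ confirmation before being assigned to astrocytes.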